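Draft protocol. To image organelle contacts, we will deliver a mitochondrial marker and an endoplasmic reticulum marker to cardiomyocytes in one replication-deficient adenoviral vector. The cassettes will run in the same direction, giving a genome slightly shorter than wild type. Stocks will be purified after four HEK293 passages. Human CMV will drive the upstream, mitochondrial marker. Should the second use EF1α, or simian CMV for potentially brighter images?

Comments. Packaging capacity is the usual worry with two cassettes, but a genome just under wild-type length will fit.

What matters more is whether the two control regions are relatives. Kindred sequences in tandem can merge as DNA multiplies, excising whatever separates them, and small islands of identity probably suffice. With simian CMV, the mitochondrial marker would be exposed to this. The stock would still grow, but many cells could show only the reticulum, leaving no contacts to score.

Although only about 61% identical, human and simian CMV can recombine enough to remove nearly all of the intervening gene in three passages. Rates may differ between constructs, so choose an unrelated promoter and verify the result:

1. Pair human CMV with EF1α, even if it is dimmer, and use different polyadenylation signals.
2. Choose a digest that releases the mitochondrial marker gene as its own fragment.
3. Run digested DNA from the purified fourth-passage stock beside the parental plasmid.
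4. Look for new bands and a weakened marker fragment relative to the backbone, and rebuild if loss is substantial.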